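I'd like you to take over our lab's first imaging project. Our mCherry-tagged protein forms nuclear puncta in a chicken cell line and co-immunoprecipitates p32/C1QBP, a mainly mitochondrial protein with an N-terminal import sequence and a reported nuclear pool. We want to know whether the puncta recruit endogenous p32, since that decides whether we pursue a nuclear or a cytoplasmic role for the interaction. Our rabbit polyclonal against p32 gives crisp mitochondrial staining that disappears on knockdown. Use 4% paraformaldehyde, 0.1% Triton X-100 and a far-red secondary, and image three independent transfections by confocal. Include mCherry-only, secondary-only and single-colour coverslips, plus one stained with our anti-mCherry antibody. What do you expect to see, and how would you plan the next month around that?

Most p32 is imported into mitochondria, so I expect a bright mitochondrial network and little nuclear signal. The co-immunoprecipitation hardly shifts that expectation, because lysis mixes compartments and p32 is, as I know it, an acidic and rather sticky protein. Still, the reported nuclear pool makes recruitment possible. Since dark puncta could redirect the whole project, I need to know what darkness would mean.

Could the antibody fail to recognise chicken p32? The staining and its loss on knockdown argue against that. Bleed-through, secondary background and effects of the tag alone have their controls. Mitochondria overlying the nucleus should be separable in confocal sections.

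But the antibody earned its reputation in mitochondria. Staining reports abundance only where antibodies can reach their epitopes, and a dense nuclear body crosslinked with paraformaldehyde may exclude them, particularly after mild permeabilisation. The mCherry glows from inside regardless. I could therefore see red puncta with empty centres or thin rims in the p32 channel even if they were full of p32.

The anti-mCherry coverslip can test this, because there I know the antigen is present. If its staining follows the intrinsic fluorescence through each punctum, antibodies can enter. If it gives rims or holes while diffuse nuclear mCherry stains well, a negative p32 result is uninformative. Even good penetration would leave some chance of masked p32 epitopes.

That gap matters, because whatever holds p32 in a punctum could also cover it while leaving mCherry exposed. The access control would pass and I would still get a false negative. I need to try the p32 antibody itself on puncta that I know contain p32.

A GFP fusion could provide them. Full-length protein should go to mitochondria, so I'll remove the import sequence and express the tagged mature form, alone and with our mCherry protein. These coverslips will join the first experiment, with the same fixation and far-red secondary. I'll locate puncta by GFP and compare their enrichment over nucleoplasm in the green and antibody channels, using diffuse fusion to confirm that the antibody recognises the construct.

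I expect crisp mitochondria and probably unstained puncta, but that picture alone will decide nothing. Cloning takes the first fortnight, and the three transfections take week three. If the antibody follows GFP into our puncta, negative endogenous staining will mean no detectable enrichment. If it misses green puncta, or the fusion never enters ours, recruitment stays undetermined and week four goes to starting a C-terminal knock-in. The truncated fusion tests only detectability, so its presence in puncta would not itself justify the nuclear project.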